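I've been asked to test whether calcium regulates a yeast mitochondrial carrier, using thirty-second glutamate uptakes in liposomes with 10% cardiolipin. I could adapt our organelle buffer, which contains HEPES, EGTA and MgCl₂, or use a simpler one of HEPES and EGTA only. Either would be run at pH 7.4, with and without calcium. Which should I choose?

The simpler comparison takes away an entire ingredient to test one of its talents, so its other talents get misattributed. I remember this from malaria parasites, where a supposed gene-activating domain can get credit for expression that its DNA-binding partner produces unaided.

Calcium's other talent is balancing negative lipid headgroups. At low salt, chelating it without replacement can stop uptake, probably by destabilising the vesicles, so I could discover regulation in an unregulated carrier.

I'll take the organelle buffer, with 5 mM EGTA, and set free magnesium to about 1.5 mM in both conditions. Magnesium goes into the reconstitution and washes too. If the carrier has a candidate sensor domain, I'll also run a version without it, and if calcium stimulates that just as much, I won't credit the sensor.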